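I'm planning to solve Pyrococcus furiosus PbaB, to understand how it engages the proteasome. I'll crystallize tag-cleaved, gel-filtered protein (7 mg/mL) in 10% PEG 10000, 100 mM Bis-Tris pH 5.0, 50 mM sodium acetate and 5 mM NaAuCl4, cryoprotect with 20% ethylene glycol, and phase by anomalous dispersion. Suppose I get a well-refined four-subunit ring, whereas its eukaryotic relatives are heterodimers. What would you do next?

Before building on the ring, I'd ask whether the crystal could have made it. Reading an assembly from a lattice is an approach established on stable, soluble proteins, and it relies on their folds and interfaces surviving the mother liquor and being stronger than packing contacts. A soluble hyperthermophile protein should meet those conditions well. PEG, ethylene glycol and pH 5.0 are mild treatment for it.

Gold deserves a thought, since tetrachloroaurate can bind or oxidise sulfur-containing side chains and coordinate histidines. But to manufacture a closed ring, gold or packing would have to supply much of the binding energy at every junction. I'd then expect small interfaces or bridging gold sites, which your anomalous map would show. Surface binding to an existing oligomer is much more likely. Nor do the eukaryotic heterodimers make me suspicious, because archaeal homo-oligomers often correspond to eukaryotic assemblies of specialised paralogues, as the proteasome itself illustrates.

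The assumption I'd trust less comes in the follow-up. Standard proteasome assays were developed for enzymes working near 37°C, where a Pyrococcus enzyme will be sluggish, so a negative result there would say little. That calls for hotter assays and heat-tolerant substrates, but doesn't undermine the structure.

I'd therefore take the homotetramer as the working biological assembly and confirm its mass by SEC-MALS or analytical ultracentrifugation near neutral pH without gold, expecting four subunits. Then I'd look at where the C-termini point, since a terminal hydrophobic-tyrosine-X motif is the obvious candidate for docking between proteasome alpha subunits. I'd compare wild type with a mutant lacking the last three residues for binding to the cognate 20S and for effects on substrate hydrolysis at high temperature. If they form a complex, I'd take it to cryo-EM to see how a four-subunit ring engages a seven-subunit one, and how many tails it uses.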